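A regeneration pilot is meant to forecast how many shoots camelina embryos will yield during genetic transformation. Inoculation with Agrobacterium does nothing for intact embryos, yet it can raise the yield of those pricked with a needle. The reason is unknown, and testing each treatment separately misses it.

Similarly, bacteria carrying a fluorescent muconate sensor ignore quinate, which they cannot convert to muconate. Supply the true precursor, benzoate, and quinate now brightens the signal, possibly through regulatory crosstalk. In both cases, something looks inert because it was tested without its partner.

**Exercise**

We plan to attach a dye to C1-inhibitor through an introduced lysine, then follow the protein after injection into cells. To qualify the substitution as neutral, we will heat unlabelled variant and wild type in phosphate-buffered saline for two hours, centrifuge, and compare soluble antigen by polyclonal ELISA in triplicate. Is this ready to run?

**Solution**

The plan examines one change apart from the surroundings in which it must work, so any effect requiring both will be missed. The substitution corresponds to inoculation or quinate, and the packed cell interior to pricking or benzoate, although the mechanisms differ. We could approve a fragile probe and mistake its clumping for normal behaviour.

Add a second medium first. At least one C1-inhibitor variant resembles wild type in buffer but is less heat-stable in concentrated Ficoll, a neutral polysaccharide, probably owing to crowding. Prepare both proteins at 250 μg/ml with and without 30% Ficoll. Heat them together across 37–70°C, and express readings against 4°C controls in the same medium. Accept the substitution on this criterion only if its midpoint stays close to wild type's in both media.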